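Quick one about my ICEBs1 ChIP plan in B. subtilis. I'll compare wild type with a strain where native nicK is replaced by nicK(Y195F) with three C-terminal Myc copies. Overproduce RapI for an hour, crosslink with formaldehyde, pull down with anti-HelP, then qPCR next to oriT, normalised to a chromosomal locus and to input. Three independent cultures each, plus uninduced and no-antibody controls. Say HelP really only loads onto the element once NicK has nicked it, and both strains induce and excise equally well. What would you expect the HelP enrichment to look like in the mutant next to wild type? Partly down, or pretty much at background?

NicK cuts oriT by attacking the backbone with its active-site tyrosine, and phenylalanine lacks the hydroxyl needed for that. Y195F should therefore leave the element excised but unnicked. Anti-HelP ChIP then reports HelP occupancy there, with your input normalisation correcting for the extra copies that the wild type makes by replicating.

Only the mutant carries the Myc tag, so I did wonder whether that could contribute. But a tag that weakened NicK can't reduce nicking below none, and if loading requires a nick, there is no recruitment left for it to disturb. It would have to restore nicking to change this prediction, which isn't plausible. Your antibody also recognises HelP, so recovery doesn't depend on the tag.

I'd expect the mutant to be pretty much at background, with an oriT-to-chromosome ratio around one, close to the uninduced and no-antibody controls, while the induced wild type shows clear enrichment. A little nonspecific crosslinking might leave it fractionally higher, but you shouldn't see a substantial intermediate signal.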